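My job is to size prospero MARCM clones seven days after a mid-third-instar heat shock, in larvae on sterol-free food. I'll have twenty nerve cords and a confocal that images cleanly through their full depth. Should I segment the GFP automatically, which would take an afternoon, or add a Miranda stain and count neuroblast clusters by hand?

Signal loss with depth is the obvious concern, but this microscope reaches the whole cord. What bothers me is that the quick route asks cells to keep announcing themselves after a week of deprivation. Cells whose condition changes most may stop doing so. In cultures infected with a fluorescent, cell-fusing virus, dying cells go dark while still attached, and get scored as uninfected.

My equivalents would be arrested neuroblasts, which the software would treat as gone, giving me a false regression. Late-induced prospero cells do become quiescent-like in these non-pupariating larvae, and many lose GFP while retaining Miranda, possibly through reduced transcription.

I'll count by hand, then. I'll trace contiguous clusters of supernumerary Miranda-positive cells in three dimensions, with no GFP mask, accepting nuclear Miranda too. Controls of the same age and diet will show me the solitary normal neuroblasts to exclude. Only then will I record which cluster members are green.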